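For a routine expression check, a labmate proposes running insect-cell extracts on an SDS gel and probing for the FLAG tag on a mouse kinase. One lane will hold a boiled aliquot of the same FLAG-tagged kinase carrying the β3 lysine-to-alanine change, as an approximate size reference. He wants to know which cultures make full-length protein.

An anti-tag blot reports size and abundance, whatever the protein's catalytic ability. Activity matters when a mutant serves as an inactive control. The corresponding mutant of a divergent Trypanosoma brucei DYRK keeps around half its activity in vitro, while producing a dominant, knockout-like phenotype absent from several feebler mutants. That is why inactive controls are assayed beside wild type and a mock preparation.

His boiled aliquot only marks a position on the membrane, so leftover activity cannot alter the conclusion. I approve the plan as written.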